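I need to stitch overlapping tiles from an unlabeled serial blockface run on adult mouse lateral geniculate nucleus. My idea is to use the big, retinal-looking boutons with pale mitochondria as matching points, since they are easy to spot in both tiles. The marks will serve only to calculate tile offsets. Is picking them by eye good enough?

Yes. Picking by eye becomes a problem when such boutons are counted as retinal, because interneuron dendritic terminals in this tissue can be just as big and are sometimes pale. Labs' results on that differ, so a count would call for checking your own boutons for incoming synapses.

Your marks only supply offsets, and a bouton works as a landmark whichever cell it belongs to. Choose distinctive profiles across each overlap, confirm that you have the same profile in both tiles, and run the alignment as planned.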